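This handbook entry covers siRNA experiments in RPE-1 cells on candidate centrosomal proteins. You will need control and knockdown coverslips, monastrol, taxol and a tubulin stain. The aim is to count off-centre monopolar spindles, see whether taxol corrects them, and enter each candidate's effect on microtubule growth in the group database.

1. Record taxol-corrected asymmetry as "involved in spindle dynamics, direction undetermined". It suggests a lost restraint, but in HeLa cells it also follows depletion of DRG1, an assembly promoter.
2. Compare EB3 comet speeds in knockdown and control mitotic RPE-1 cells. Results differ between labs, and your cells may behave differently. Only faster comets justify writing "faster growth after knockdown".
3. Test polymerisation and cold stability with purified protein, and spindle regrowth in chilled cells, because speed alone cannot assign a role. Enter "promoter" or "inhibitor" when biochemistry and cells agree.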